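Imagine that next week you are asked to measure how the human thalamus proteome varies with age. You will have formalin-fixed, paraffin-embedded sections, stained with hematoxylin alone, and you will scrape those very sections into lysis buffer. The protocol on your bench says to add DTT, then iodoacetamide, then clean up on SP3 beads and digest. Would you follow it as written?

You should. Remember when that order gets us into trouble: the FFPE brain section going into the tube carries both hematoxylin and eosin. Then we lose up to four fifths of our peptide, and we recover it by washing the proteins on the beads before reducing and alkylating. Now look at what is on these slides. They carry only the nuclear stain, and nuclear staining alone does not cause the loss. So reduce and alkylate in the lysate, do your bead clean-up, and add the trypsin as usual.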